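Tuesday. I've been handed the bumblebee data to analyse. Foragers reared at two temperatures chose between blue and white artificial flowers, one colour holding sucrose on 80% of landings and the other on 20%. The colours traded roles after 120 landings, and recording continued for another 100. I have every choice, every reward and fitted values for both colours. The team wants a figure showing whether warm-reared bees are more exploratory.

Normally I'd plot the fraction of landings on the lower-valued colour, but after the trade that mostly counts returns to the colour each bee used to prefer. A bee stuck in her routine would look adventurous. Could I keep only late landings? No, values can adjust quickly while habit hangs on for dozens of choices.

So I'll start with the plateau before the trade, where routine and reward agree. If warm-reared bees are generally more random, they should stray there too. Afterwards I need two rates, with their denominators: choosing old when old is valued lower, and choosing new when new is. If only the first rises, especially in runs of empty flowers, I'll suspect habit or slow relearning.

Then I'll fit whole sessions with P(old) = logistic(βΔQ + κΔH), taking differences as old minus new. Q is value, and H starts at zero, moving a fitted fraction η towards 1 when that colour is chosen and towards 0 otherwise. I'll cross-validate hierarchical versions where rearing changes β (consistency), κ (habit) or learning rates.

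None of this is a proven correction. I'll run it on simulated bees differing only in habit, then only in randomness. If I can't tell them apart, my axis says "lower-value choice rate" and the caption gives both explanations.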